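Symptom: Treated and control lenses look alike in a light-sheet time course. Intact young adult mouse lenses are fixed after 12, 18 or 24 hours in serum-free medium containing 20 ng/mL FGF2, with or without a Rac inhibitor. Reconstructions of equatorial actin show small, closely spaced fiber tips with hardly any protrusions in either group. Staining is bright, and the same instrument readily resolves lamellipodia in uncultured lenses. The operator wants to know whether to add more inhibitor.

The likely cause is excess FGF2. At 5–25 ng/mL, it suppresses Rac-dependent protrusions and compresses tip packing, leaving little for the drug to remove. Doses that look modest beside explant differentiation recipes still exceed what whole lenses need.

Repeat the series with 1 ng/mL throughout. Because this value rests on limited evidence, confirm that controls resemble uncultured lenses, with smooth hexagons at the fulcrum and lamellipodia behind them. Avoid raising inhibitors without titration, since margins can be narrow. Nitro-blebbistatin, for example, works at 40 µM but distorts fibers at 50 µM.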